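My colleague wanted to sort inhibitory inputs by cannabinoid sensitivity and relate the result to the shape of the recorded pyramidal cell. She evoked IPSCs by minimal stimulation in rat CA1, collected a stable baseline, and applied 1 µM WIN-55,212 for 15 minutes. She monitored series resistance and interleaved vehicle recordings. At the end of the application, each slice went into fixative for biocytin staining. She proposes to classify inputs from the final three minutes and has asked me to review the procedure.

A long WIN application causes trouble when the same input must return to baseline for another test. The compound is lipophilic and leaves tissue slowly, so any later drug acts on an already inhibited synapse. That is when a 2-minute pulse under rapid perfusion, followed by verified washout, is worth considering.

Here the slice is fixed as soon as the application ends. No later measurement depends on recovery, and her standard procedure is appropriate. The longer exposure also helps her, since it allows fuller suppression and provides more sweeps to average.

She should go ahead as proposed. For each input, she should divide the mean amplitude over the final three minutes by the baseline mean, retaining failures in both. She can then judge that ratio against the spread in the vehicle recordings, excluding cells whose series resistance drifted. If she wants to describe the effect as steady-state inhibition, she should confirm that the time course has flattened. The usual cleaning of tubing and chamber between slices will guard against residue reaching the next preparation.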